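A spot test is meant to tell you which bacteria a phage, a bacterial virus, can inhibit. You drop it onto lawns of different strains and look for clearing. Yet the list can change severalfold with the host that last grew the phage, without any mutation, possibly through DNA methylation. What you measure depends partly on where your sample has been.

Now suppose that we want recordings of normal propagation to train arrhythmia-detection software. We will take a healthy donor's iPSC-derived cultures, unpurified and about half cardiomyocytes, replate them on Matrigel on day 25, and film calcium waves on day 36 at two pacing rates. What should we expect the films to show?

You may say smooth waves, since the genome is healthy. But the genome didn't settle the phage's behaviour either. Its past was a host, and our cells' past is 25 days of development before being pulled apart. The mechanism here is unknown, but after roughly day 20 such cells tend to regroup in poorly connected clusters. Expect fragmented waves, which our software would learn to call normal.

So remember that these sheets have two ages that matter, one at dissociation and one at filming. Replate between days 12 and 18, once you see coordinated beating. Give them no fewer than ten days, and let them reach day 36 on that same surface. Before labelling any film normal, require unbroken wavefronts and 1:1 capture at both 60 and 100 bpm.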